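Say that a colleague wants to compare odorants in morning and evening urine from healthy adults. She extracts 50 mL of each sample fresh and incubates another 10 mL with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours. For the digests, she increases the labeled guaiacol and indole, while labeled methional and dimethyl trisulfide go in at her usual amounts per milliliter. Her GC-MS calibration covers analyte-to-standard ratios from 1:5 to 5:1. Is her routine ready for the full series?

Her two sulfur spikes are probably too small. Leaving them alone seems sensible, since neither methional nor dimethyl trisulfide has an obvious conjugation site. Yet this treatment typically raises both about ten- to fifteenfold, by a route nobody has identified. A spike giving 1:1 in fresh urine would usually leave the digest well beyond her 5:1 limit.

She should first quantify all her targets in three aliquots of one urine: fresh, enzyme-treated and incubated without enzyme. An enzyme-in-buffer blank goes alongside them. A rise confined to the treated aliquot needs no correction. A rise without enzyme calls for a correction or a shorter incubation, and a high blank calls for subtraction or a different enzyme.

The first thing to try in that pilot is a separate mixture for digests, with each spike equal to expected untreated concentration × urine volume × expected fold rise. She can use 10 mL, with factors of ten to fifteen for the sulfur compounds and about 600 for guaiacol and indole. She should keep spikes that land within calibration, adjust and rerun the others, and then begin the series.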